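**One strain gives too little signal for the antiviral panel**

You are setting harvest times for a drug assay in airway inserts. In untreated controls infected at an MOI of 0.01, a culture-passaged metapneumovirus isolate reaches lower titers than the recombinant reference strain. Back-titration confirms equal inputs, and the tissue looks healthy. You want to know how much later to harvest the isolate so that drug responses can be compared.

**Possible cause:** Defective interfering particles, invisible to back-titration, can restrain a passaged stock even at 0.01. Harvesting later would build their effect into your assay.

**Action:** First compare both viruses without drug at 0.001, 0.01 and 0.1, using three same-batch inserts per condition. Judge primarily at 0.001. If the shortfall appears only above that dose, suspect the stock and retest with an independent preparation. Consider separate harvest times if the lag persists at 0.001. That dose rests on sparse evidence, so always inspect the whole series.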